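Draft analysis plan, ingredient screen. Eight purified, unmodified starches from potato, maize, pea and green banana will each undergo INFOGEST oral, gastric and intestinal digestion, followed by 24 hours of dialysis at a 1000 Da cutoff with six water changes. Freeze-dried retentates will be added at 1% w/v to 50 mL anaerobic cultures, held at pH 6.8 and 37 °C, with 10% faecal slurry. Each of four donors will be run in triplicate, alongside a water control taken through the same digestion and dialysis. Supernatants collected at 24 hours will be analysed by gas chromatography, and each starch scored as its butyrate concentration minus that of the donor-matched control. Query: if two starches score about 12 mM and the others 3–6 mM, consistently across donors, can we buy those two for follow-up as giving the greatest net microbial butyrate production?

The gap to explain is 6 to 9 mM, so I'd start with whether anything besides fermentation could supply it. How much would have to arrive with the starch? Butyric acid weighs 88 g per mole, so that gap is about 0.5 to 0.8 g/L. You add retentate at 10 g/L, so butyrate would have to make up 5 to 8% of its mass. Purified, unmodified starches are glucose polymers with no meaningful butyrate and no butyryl groups for digestion to release. There is no source on that scale, however well or badly the dialysis works. Contributions from the digestive reagents, medium and slurry are represented in your donor-matched control.

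Fermentation, by contrast, can readily supply it. If the retentate were all starch, it would provide about 62 mM glucose units, so 12 mM needs only about 0.2 mol of butyrate per mole. Controlled pH removes differences in acidification, and a lead of at least twofold across four donors argues against scatter or one unusual community.

Yes, buy those two, and keep the endpoint subtraction as planned. I'm confident in the reading, stated as the greatest net microbial butyrate production at 24 hours per gram of retentate, since that is the basis on which you dose the cultures.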